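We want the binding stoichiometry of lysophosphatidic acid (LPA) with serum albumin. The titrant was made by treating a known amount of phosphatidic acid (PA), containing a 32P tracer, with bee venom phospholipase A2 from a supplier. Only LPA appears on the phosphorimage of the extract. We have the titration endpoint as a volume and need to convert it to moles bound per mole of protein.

Stoichiometry scales with titrant concentration, so begin by following the material. Complete cleavage of N moles of PA forms N each of LPA and fatty acid. Suppose phosphatase in the enzyme then attacks a fraction f of the LPA. This leaves N(1 − f) of LPA, Nf of unlabelled monoglyceride and Nf of water-soluble radioactive phosphate. LPA remains the only labelled lipid, so spot purity says nothing about f.

The released phosphate supplies it:

f = (phosphate counts with enzyme − phosphate counts without enzyme) / input counts.

Remove LPA from the aqueous phases with butanol before counting. The phosphatase explanation is an inference, and f has no established typical value.

Assuming N moles inflates the stoichiometry by 1/(1 − f), and extraction losses inflate it further. Since surviving LPA retains the PA's decay-corrected specific activity S, both errors disappear on using:

concentration = LPA counts in an aliquot / (S × aliquot volume).

Arithmetic cannot remove competition for albumin by fatty acid or monoglyceride. Isolate the LPA by preparative TLC, verify it with primuline, measure its concentration and titrate again.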